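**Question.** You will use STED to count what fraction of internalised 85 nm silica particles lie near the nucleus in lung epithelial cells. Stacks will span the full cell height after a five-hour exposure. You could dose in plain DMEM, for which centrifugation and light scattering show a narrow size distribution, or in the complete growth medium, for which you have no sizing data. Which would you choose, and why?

**Model answer.** Missing particles above or below focus is no concern, because the stacks cover whole cells.

The weak assumption is that every object holds one unit. Wherever units can adhere, a detector may register a crowd as one large individual. Purified gene delivery vectors look oversized by light scattering for this reason, probably because they have lost the serum proteins that kept them apart. Here, crowded regions would be undercounted, distorting the fraction near the nucleus.

The sizing data give no protection, since they describe only the liquid. In plain DMEM, silica can still build micrometre-sized agglomerates on membranes, which saturate the photodiodes and cannot be split into particles.

I would choose complete medium with 10% fetal bovine serum, adding particles freshly at about 50 µg/mL. I would verify dispersion by looking for discrete spots on a pilot coverslip of exposed cells, and use less silica if surface clumps appeared.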